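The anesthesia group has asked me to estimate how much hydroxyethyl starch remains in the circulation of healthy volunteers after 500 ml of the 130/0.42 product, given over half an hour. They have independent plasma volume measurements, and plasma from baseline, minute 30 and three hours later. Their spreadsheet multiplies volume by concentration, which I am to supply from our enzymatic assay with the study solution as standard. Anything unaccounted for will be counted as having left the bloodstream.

Any starch my assay misses will be booked as lost, and the minute-30 row worries me most because everyone will trust it. The enzyme only registers unsubstituted glucose, whose share shrinks in circulating starch. In pigs, that shrinkage happens mainly during dosing, so total-glucose results sit roughly 15–30% above enzymatic ones from the end of infusion out to four hours. If people are similar, I would be exaggerating early escape from the blood.

The spreadsheet should get o-toluidine concentrations in every row, since that reagent counts substituted units as well. I'll prepare plasma and standards alike with hot alkali, ethanol, acid and neutralization, then read both assays from each tube. Baseline plasma, spiked on ice and processed right away, will tell me whether they agree on unchanged polymer. Minute 30 cannot tell me that.

I can't assume that human timing follows the pig's, so I won't borrow a multiplier. I'll work out substitution as one minus the ratio of unsubstituted to total glucose, comparing solution with minute 30 first, and minute 30 with the late draw second.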